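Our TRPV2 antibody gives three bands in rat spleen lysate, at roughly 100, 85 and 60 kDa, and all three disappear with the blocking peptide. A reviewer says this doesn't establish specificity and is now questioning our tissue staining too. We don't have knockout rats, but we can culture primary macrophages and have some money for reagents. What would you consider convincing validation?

I'd want to see the signal fall when TRPV2 is knocked down, by both blotting and staining. The reviewer is right, because the peptide also blocks the antibody from binding cross-reactive proteins.

Treat your macrophages with two independent siRNAs and a non-targeting control, starting around 25 to 50 nM. Check mRNA at 48 hours, aiming for at least 70% loss, and protein at 72 to 96 hours, in three preparations. If delivery is poor, use electroporation or lentiviral shRNA. Run HEK293 cells with and without rat TRPV2 alongside spleen lysate.

The 100 and 85 kDa bands could be glycosylated and unglycosylated TRPV2, in which case PNGase F should collapse the upper one. The 60 kDa band could be a fragment or an unrelated protein. Claim only bands that fall with knockdown, and show the whole blot.

The tissue staining needs its own evidence, especially if that lowest band persists. Fix and process knockdown and control cells exactly like your sections, then show a matching distribution in spleen using RNAscope or an antibody against a different epitope. I'd spend the money on RNAscope, with a CD68 co-stain. Include unstained and no-primary sections, since red pulp gives considerable background.

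If the staining survives a good protein knockdown, repeat it with an antibody that passes that test.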